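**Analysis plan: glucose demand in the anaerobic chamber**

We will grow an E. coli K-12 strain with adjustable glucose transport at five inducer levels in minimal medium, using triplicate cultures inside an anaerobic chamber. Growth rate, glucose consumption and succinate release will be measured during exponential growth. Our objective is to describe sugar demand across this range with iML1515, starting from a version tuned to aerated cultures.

Aerobic ATP maintenance may not transfer. For NCM3722 derivatives, it fits at roughly 70 mmol/gDW/h in fast aerobic growth, versus a nearly growth-independent 20 anaerobically. Because laboratories report differing results, we will first test our fastest culture, minimising glucose uptake with oxygen closed and measured growth and succinate fixed. Agreement with observed uptake within error will justify retaining our parameters for that condition, and we will test the slower cultures likewise. Upon any mismatch, we will fit maintenance slope and intercept independently to all five anaerobic uptake rates and adopt those estimates.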